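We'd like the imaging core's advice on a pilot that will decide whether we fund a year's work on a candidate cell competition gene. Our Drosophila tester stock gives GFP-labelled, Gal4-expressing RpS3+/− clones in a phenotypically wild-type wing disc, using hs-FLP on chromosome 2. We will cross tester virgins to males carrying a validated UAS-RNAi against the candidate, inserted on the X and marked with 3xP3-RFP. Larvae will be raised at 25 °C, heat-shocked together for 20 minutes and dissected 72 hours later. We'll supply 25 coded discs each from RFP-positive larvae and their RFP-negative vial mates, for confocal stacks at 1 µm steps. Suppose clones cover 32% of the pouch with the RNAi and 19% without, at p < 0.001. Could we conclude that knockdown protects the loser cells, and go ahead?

Let's start with what could separate these groups apart from knockdown. Heat shock induces stress responses as well as FLP, and crowding alters growth, but vial mates share both. Coding protects us against biased scoring, and 1 µm steps are ample for clone area. The RFP marker is expressed mainly in the eyes and nervous system, so it shouldn't contaminate a GFP measurement in the pouch.

But what else are we selecting when we sort by RFP? The fathers carry the insertion on their X, which goes to every daughter and no son. Our RFP-positive larvae are therefore all female, and their RFP-negative vial mates are all male. Knockdown is completely confounded with sex.

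Could we dismiss that as harmless? Having hs-FLP on chromosome 2 removes the worry about X-linked FLP dosage, and expressing area as a fraction of the pouch allows for overall size. Neither makes the sexes equivalent. Males and females differ in growth, insulin signalling and developmental timing, and clone coverage after 72 hours depends on how clones grow and are eliminated relative to their neighbours. We don't know that sex produces a gap of 32% against 19%, but nothing in this design excludes it. The small p value tells us that the groups differ without telling us why, and validating the RNAi shows only that it hits its target. More discs from the same cross would not help.

So we couldn't conclude that knockdown protects the losers, and we shouldn't fund the year on this result. The confounding is certain from the cross, while its size is unknown. We should run the pilot with a parallel cross to males carrying a neutral RNAi at the same X site and in the same background, then compare daughters with daughters across several vials heat-shocked together. We should also test both RNAis in wild-type clones, since a general growth boost could mimic protection. If the advantage persists among females and is specific to loser clones, we can go ahead.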